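Cell biologists might assume that a faint fluorescent marker is a passive observer. Yet probes for the endosomal lipid PI3P capture enough of it to disperse the central recycling compartment, even in dim cells. Cargo still exits normally, so little seems wrong.

Similarly, the actin reporter GMA-GFP changes the migration speed of fly fat cells, for unknown reasons, while producing normal-looking images. Healthy appearance does not establish that a tool has left its subject unchanged.

**Worked case**

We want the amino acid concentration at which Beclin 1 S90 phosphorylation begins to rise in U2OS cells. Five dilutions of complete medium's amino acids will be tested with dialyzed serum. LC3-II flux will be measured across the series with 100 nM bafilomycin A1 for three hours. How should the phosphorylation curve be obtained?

A curve built from the treated lysates would have an active tool at every point, including its origin. Bafilomycin takes the marker's place, and fed phosphorylation is the normal state at risk. This regimen induces phospho-S90 without starvation, probably through oxidative stress, so it could lift the baseline and obscure the threshold.

Prepare each dilution with and without bafilomycin. Plot phospho-S90 over total Beclin 1 from the drug-free wells, relative to drug-free complete medium. Do not correct treated values by subtracting a constant, since the two stimuli need not add. Use the paired wells to calculate flux from the difference in loading-normalized LC3-II.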